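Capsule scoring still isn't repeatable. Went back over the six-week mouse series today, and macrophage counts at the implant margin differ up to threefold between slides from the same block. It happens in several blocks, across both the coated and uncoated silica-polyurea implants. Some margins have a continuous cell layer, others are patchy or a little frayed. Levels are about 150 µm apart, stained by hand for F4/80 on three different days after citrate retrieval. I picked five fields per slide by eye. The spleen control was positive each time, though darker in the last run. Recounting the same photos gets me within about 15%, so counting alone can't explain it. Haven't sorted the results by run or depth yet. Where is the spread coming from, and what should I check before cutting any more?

My best bet is sampling, because five fields picked by eye along a patchy margin can easily give very different counts. Recounting the same photos never tested that choice. Next come loss of the cell layer at frayed edges and differences between staining runs. Some of the spread may also be real variation with depth.

Before cutting more, I'll tabulate the existing counts by block, run, depth and margin condition, then check these in turn:

- For field selection, I'll take the most discordant slides from three or four blocks, code them, and count the whole intact margin or evenly spaced fields from a random start. If the counts converge, sampling was the problem.
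- For edge loss, I'll see whether low counts follow fraying or a missing implant, and look for cells stuck to displaced implant. If these are polyurea-crosslinked silica aerogel, it readily lifts off charged, silane and poly-L-lysine slides during staining and may take margin cells with it. Torn stretches get excluded and their length recorded. If loss is common, I'll try egg albumin-coated glass, longer drying and gentler retrieval. Albumin can hold this aerogel through H&E but may not withstand citrate retrieval, so I'll check a trial slide before dewaxing and after coverslipping, with a no-primary control for background.
- For staining, I'll see whether the last run is consistently higher within blocks. The darker spleen makes that plausible, and a positive spleen doesn't show that weak cells were detected equally. Similar nuclear density with fewer F4/80 positive cells would support this. The fix is one batch with identical retrieval and development times.
- For depth, I'll check whether high counts come from near the implant's ends, where glancing cuts broaden the cell layer. If so, I'll use only comparable central levels.

If each level was stained on a different day, sorting can't separate run from depth. In that case I'll stain spare sections from those levels together, cutting a few new ones only if there are none.

From now on I'll report positive nucleated cells per millimeter of intact margin within a fixed band, say 50 µm, and score giant cells separately because their F4/80 can be weak. If the spread survives all this, it is probably real, and I'll average three to five levels per implant, with the mouse as the unit of analysis.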